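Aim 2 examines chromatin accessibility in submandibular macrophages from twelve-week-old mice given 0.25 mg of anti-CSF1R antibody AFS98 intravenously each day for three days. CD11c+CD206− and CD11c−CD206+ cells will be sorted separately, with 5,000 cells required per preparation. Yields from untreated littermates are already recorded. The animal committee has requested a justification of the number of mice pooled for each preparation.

Although both subsets require CSF1R developmentally, brief blockade may deplete them unequally. We expect marked CD11c+ loss. This regimen can relatively spare CD206+ cells, but results conflict across laboratories and regimens for untested reasons, so we will initially assume 10% retention for both. Pool size will be 5,000 × 1.5 (safety factor) ÷ (baseline yield × retention), rounded up, for whichever subset needs more mice. An isotype-controlled pilot will supply each subset's absolute counts per gland, checked against stained sections, before we finalize numbers or describe depletion as selective.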